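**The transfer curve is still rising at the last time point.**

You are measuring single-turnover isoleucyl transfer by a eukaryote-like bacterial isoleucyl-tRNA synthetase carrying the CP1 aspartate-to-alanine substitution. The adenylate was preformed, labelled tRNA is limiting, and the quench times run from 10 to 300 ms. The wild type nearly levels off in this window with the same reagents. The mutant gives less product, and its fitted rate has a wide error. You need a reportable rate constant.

Sample for longer. This editing-site substitution can slow transfer at the distant synthetic site, so wild-type timings may miss the plateau. Provisionally expect a third of the wild-type rate, but test this, because the evidence covers one orthologue.

Divide the product at three wild-type half-lives (time t) by that at forty, subtracting background from both. From this ratio f, estimate k = −ln(1 − f)/t. Resample at 0.25, 0.5, 1, 2 and 4 times 0.693/k, and refit with the endpoint included. Confirm that doubling the enzyme does not change k.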